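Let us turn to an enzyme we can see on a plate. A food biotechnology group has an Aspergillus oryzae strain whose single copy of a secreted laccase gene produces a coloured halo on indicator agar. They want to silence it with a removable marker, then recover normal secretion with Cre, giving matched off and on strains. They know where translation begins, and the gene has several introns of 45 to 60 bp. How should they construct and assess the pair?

Ask first what will be left when the marker has gone. Cre leaves a 34 bp loxP site, together with whatever cloning sequence lay outside the two copies. You may want to hide this in an intron. But these introns are scarcely longer than the scar, and keeping their splice signals does not ensure normal expression. You could remove the marker cleanly and still get a late, weak halo. One untested explanation is that the 13 bp inverted repeats fold up and hinder splicing.

The whole cassette can also silence a gene by separating it from its promoter, and a scar there may barely matter. So the first and most important step is to have your homology arms meet about 7 bp before the start codon, with nothing deleted.

Second, put a thymidine kinase and antibiotic resistance fusion between two loxP sites facing the same direction. Spell out the final allele on paper, cut unnecessary bases, and choose the orientation that creates no start codon.

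Third, purify a correct integrant and verify that its halo is gone. Give its protoplasts Cre protein and plate them on fluorodeoxyuridine, alongside a control lacking Cre. Find the dose for your species, taking the 60 µg/L used for Fusarium graminearum only as a starting point.

Fourth, genotype using a primer on each side and a third within the cassette, so that native, disrupted and excised alleles give different products. You want the native size plus the scar. A native-sized band indicates leftover wild-type nuclei, while excised and cassette bands together suggest a mixture.

Finally, inoculate equal amounts of several confirmed excisants, the silenced parent and the original strain. Track halo onset and strength, and only then choose your reading day and cutoff.

Treat that comparison as your own test of the advice. The evidence is narrow, and laboratories do not all agree. Long introns may tolerate loxP, and some genes may suffer from an upstream scar.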